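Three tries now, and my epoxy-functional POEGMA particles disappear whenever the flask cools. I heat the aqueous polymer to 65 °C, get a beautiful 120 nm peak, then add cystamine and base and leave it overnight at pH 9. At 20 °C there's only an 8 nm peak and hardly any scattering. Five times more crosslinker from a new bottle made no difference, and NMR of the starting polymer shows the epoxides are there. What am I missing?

Your 120 nm particles are reversible aggregates that aren't getting crosslinked. There are three likely reasons.

- Most likely, partly protonated cystamine stays in the water, away from the buried epoxides. Try 1,6-hexanedithiol, with one thiol per epoxide, since it is more hydrophobic and reacts faster. To help trap it as the particles form, dissolve it with the polymer and triethylamine in THF, then promptly drip into hot water at pH 8.5 to 9, vented in a fume hood. This thiol-acrylate method may not transfer to epoxides, so check survival on cooling.
- The pH may fall on heating, leaving less free amine. Use 10 mM borate and check it hot.
- Overnight in hot base, epoxides can hydrolyse and disulfides degrade. Work about 10 °C above the cloud point, if that is cooler.

Run NMR on dialysed polymer from a failed batch. Surviving epoxides indicate the first two causes, while their loss suggests the third. If you need cleavable particles, react the polymer with excess cystamine in DMSO, reduce, purify, and oxidise the thiols while hot.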